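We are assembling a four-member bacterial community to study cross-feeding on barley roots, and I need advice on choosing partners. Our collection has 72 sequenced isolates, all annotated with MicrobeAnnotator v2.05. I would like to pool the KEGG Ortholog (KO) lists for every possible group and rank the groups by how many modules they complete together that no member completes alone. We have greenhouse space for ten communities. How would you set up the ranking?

Your ranking rewards any isolate that supplies a missing step, so false KOs could pick the winners. MicrobeAnnotator v2.05 generates them by admitting all matches to KOfam profiles without bit score thresholds, regardless of quality.

Begin by excluding every KO whose threshold is missing from your release's metadata. Allow a hit back only if it equals or beats the lowest-scoring sequence behind that profile. A simple e-value filter can still admit relatives with other functions. Where rescoring is impractical, flag the dependent modules as unassessed and leave them out of the ranking.

Next, address false gaps, which can make a self-sufficient isolate appear to need a partner. Preserve calls that pass existing thresholds, and search the unannotated proteins without filtering. Shortlist hits scoring at least 50% of threshold with e-values up to 1e-5, and add a KO only if the protein's shortlist contains no competing KO.

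Finally, pool the lists using each protein's lowest e-value accepted call, and rank the groups. These remain predictions, so examine domains and gene neighborhoods for the decisive steps before planting.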